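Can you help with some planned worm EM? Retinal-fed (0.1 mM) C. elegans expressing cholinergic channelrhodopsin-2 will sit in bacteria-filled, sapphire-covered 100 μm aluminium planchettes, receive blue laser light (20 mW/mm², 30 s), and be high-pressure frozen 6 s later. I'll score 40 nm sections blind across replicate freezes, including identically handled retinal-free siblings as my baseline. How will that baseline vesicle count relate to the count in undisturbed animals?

Channelrhodopsin-2 needs all-trans retinal to respond to light, and worms supply too little of their own for appreciable activation. Your retinal-free siblings therefore receive the illumination without the forced cholinergic firing.

Could the laser itself alter their synapses? Worms and bacteria absorb only a small fraction of blue light, aluminium reflects most of it, and a 100 μm layer sheds heat rapidly into metal and sapphire. With the planchette seated in its holder, I would roughly estimate warming of a few degrees at most. Gross photodamage generally takes longer exposure than 30 s. The light can trigger the worm's own LITE-1 escape response, but that is physiological activity, with which vesicle recycling should keep pace.

I would expect the baseline count per profile to be close to that of undisturbed animals, probably within ordinary variation between worms. Any small effect of light or handling is also shared by the retinal-fed group, so this is the right baseline for attributing vesicle depletion to channelrhodopsin-driven activity.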